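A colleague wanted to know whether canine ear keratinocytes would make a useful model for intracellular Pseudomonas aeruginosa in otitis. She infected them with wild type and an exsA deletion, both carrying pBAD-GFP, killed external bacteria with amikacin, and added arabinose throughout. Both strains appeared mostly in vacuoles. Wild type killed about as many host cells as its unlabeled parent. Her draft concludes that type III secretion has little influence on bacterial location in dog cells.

The conclusion is premature, because the label could have produced the resemblance. Arabinose can lower secretion in bacteria carrying pBAD-GFP, leaving fewer to spread through the cytoplasm. The deletion strain is vacuolar either way. Host death can remain unchanged despite this shift, so her control does not settle it.

She should repeat the infection with wild type carrying GFP under a type III secretion promoter, without inducer. Only the deletion strain, which cannot activate that promoter, should retain pBAD-GFP and receive 1% arabinose, 30 to 45 minutes after amikacin. She should score living, invaded cells and note that the reporter overlooks bacteria with secretion switched off, undercounting those in vacuoles.

Support for this bias is limited to one strain background and construct, so she needs her own checks. One is to compare wild-type spread under both labels. The other is to grow wild type with and without plasmid, each with and without arabinose, trigger secretion with 2 mM EGTA, and run precipitated supernatants on a gel, normalized to culture density. A shared label is defensible only if both spread and secretion hold up.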